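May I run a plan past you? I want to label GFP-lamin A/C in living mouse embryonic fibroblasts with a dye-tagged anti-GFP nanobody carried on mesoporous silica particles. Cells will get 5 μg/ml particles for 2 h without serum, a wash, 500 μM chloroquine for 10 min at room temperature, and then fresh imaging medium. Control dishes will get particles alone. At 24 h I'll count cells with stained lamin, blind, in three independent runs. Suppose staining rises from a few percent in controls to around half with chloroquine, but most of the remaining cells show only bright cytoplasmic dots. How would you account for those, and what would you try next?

Let's follow the nanobody. Particles enter by endocytosis, and their cargo must leave both the particle and the vesicle before it can diffuse through nuclear pores and bind GFP-lamin. Cargo that stays trapped is concentrated in tiny volumes, so we see bright dots. Those cells have taken up particles, and the rise from a few percent to half points to escape as the limiting step.

Could chloroquine be damaging them instead? We would worry about 500 μM over hours, but ten minutes at room temperature followed by fresh medium is a brief exposure. To explain the dots, toxicity would have to affect nearly half the dish, and we would expect obvious rounding or cell loss by 24 h. That seems unlikely, and a viability dye with a short time-lapse of divisions would confirm it.

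Could some cells simply lack the target? That would matter in a patchy transfection, but we can see it directly in the GFP channel and score only cells with a green nuclear rim.

So we most likely have working delivery, with the remaining cells holding nanobody in endosomes and lysosomes, perhaps partly degraded, and releasing too little to see. Next we check the dots against a dextran-loaded endolysosomal compartment, and take a longer exposure for faint rims. Then we vary the pulse modestly, say 5, 10 and 20 minutes, or repeat it, tracking labelling alongside survival. We'd optimise escape before adding more particles, and expect some dots to remain even in well-labelled cells.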